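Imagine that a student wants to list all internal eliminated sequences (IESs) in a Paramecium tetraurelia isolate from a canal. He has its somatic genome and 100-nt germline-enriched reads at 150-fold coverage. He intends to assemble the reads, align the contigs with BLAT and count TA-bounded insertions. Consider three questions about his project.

What will he miss? He will lose a few percent of IESs, including pairs one or a few bases apart.

How can he investigate? He should map reads to the somatic genome, find uncalled sites with excess alignment ends, and track them, simulated pairs and single controls through every stage.

What should he change? If pairs are being merged and rejected, he should try splitting them into two TA-bounded deletions restoring the somatic sequence. If contigs lack them, he should try local reassembly. Until validated, these sites should be reported as candidates.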